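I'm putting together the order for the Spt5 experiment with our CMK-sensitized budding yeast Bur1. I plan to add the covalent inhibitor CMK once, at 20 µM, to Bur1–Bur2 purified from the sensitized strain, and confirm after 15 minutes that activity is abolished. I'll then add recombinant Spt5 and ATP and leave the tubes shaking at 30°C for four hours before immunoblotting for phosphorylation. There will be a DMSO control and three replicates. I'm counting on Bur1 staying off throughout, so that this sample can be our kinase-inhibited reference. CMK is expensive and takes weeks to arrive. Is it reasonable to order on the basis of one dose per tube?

For this reference to work, the Bur1 that is off at 15 minutes has to stay off, with no fresh activity appearing over four hours. In cells, I would worry about a single dose, because newly made kinase can replace the modified enzyme while free inhibitor is consumed, although not every lab sees inhibition fade in culture. Your tubes contain purified protein, so there is no source of new Bur1.

CMK could still decay at 30°C or react with thiols in the buffer. However, a chloromethyl ketone alkylates the engineered cysteine to form a thioether, which should be stable for far longer than your incubation. Losing free compound afterwards would not revive the enzyme, and ATP cannot displace a covalent adduct.

Could your early check be seeing reversible occupancy before the bond has formed? In principle it could, but you are preincubating without ATP, at a concentration that should greatly exceed that of the enzyme in an ordinary kinase assay. You also leave the inhibitor in the tube, so any bound but unreacted molecules can go on reacting. That makes substantial recovery unlikely.

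The remaining possibility is that a trace of unmodified Bur1, or a copurifying kinase, builds up visible product over the longer incubation. Your activity check argues against any substantial amount, and a second dose would do nothing about an insensitive contaminant. Recombinant Spt5, assuming it is made in bacteria, should bring neither a relevant kinase nor prior phosphorylation at these sites.

So yes, I am confident that ordering for one dose per tube is reasonable. Calculate the amount for 20 µM in your three inhibited replicates and the activity checks, allow the usual pipetting excess, and run the experiment as you have described it.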